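A head movement of half a millimetre can get a frame deleted from a brain scan. Motion averaged over the remaining frames then looks modest, although estimated connections between regions may still depend on how many frames were lost.

A western blot of worm extract offers similar false comfort. Its loading control can be even while the clearing spin has removed more of the target from one genotype. Both checks examine what was kept and overlook what was removed.

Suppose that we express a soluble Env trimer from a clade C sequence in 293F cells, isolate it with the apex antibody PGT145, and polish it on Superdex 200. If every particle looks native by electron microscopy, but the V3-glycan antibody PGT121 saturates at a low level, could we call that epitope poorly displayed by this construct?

Microscopy, like the motion average and the loading control, vouches only for retained material. Good PGT121 binders could have left in the flow-through, making us underrate the construct.

The result would describe this preparation alone. Selecting a glycoprotein at one epitope can change binding at distant ones, probably because glycosylation varies together across the molecule. PGT145 lowers V3-glycan and CD4-site binding relative to PGT151 or 2G12 in one genotype; others need measuring. Purify a common harvest on each of these columns, polish identically, and titrate PGT121 Fab at matched trimer capture. Compare Fabs bound per trimer, calculated as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). A higher value from another column would implicate purification.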